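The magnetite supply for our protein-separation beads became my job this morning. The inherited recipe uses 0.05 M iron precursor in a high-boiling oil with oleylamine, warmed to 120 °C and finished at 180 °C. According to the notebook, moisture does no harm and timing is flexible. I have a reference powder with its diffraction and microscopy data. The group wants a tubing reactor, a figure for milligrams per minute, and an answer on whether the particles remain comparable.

My first concern is that I will be making a solid inside a narrow hot tube. With only the oil flowing, I should expect a blockage. Water would split the oil into droplets, and at these temperatures it would boil. I actually want that. In ceria synthesis, steam seems to hurry the droplets along and keep the bore open while the reaction proceeds in the liquid. Pressurizing might remove the effect, so my first build will be open-ended.

My oil separates from water, and the recipe tolerates both moisture and loose timing. Without those features I would hesitate. Even so, I am borrowing from a different oxide and relying on an unproven mechanism.

I will keep the existing feed and deliver 2 mL/min to an unheated tee, where it meets 1.5 mL/min of water. After that come three 3 m lengths of 1 mm bore fluoropolymer, one at 120 °C, one at 180 °C and one to cool. The outlet may spit, so I will secure it in a vented vessel behind the hood shield. I will find which layer holds the particles and try washing them with ethanol and cyclohexane.

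On paper, πr²L/Q gives about 40 seconds per length, with r the inner radius, L the length and Q the combined flow. Once vapour forms, I cannot trust that. A dye pulse will show the real transit, and I will add tubing if recovery is low.

Magnetite weighs about 77 g per mole of iron, so concentration times precursor flow times 77 gives a maximum near 7.7 mg/min. I will subtract water and organics by thermogravimetry before quoting a yield, and compare ten-minute collections for drift, since long-term fouling is unknown.

Last, I will examine phase, peak widths, shape and aggregation beside the reference powder. Ceria comes out larger this way, so I need to measure size before promising equivalent beads.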